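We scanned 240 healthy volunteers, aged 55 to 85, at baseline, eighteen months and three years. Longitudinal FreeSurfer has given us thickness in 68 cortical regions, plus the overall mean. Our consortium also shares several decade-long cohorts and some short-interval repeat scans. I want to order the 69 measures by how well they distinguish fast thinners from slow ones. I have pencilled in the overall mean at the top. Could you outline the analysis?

Averaging over the healthy adult cortex reduces the variance of true thinning rates and the variance of measurement error by broadly similar factors. Their ratio determines rank, so pencil the mean in around the middle or somewhat higher. First place would require noise to cancel much faster than real differences do. There is also little reason to expect last place, because although motion affects many regions together, so does real thinning.

Work through these steps for all 69 measures.

1. Put the reference scans through the longitudinal stream too. Cross-sectional processing loses a substantial amount of reliability.
2. From the long cohorts, select people resembling yours with four or more scans spanning over four years. Remove nonlinear age trends, sex and scanner effects, and fit personal slopes in percent per year. Their variance is S. Leftover noise raises it by around a tenth, and selective dropout lowers it. Your own three-year slopes contain too much noise for this purpose.
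3. Take rescans separated by days or weeks, calculate paired percentage differences, and halve their variance to obtain E. Exclude same-session pairs, whose shared errors can make a measure look too good.
4. Sum the squared deviations of your scan times from their mean. Times of 0, 1.5 and 3 years give 4.5, so reliability is S/(S + E/4.5). This assumes linear change and independent errors between visits.
5. Sort the measures, showing S and E beside each. A region can rank highly through varied thinning or through precise measurement.
6. Recalculate with different cohorts supplying each component, and compare E/4.5 with your participants' squared slope standard errors.

Give that last step proper attention. Exact orderings carry over poorly between datasets, so report pooled ranks with their ranges. Include the reliabilities themselves, since over three years even a highly placed measure may separate individuals poorly.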